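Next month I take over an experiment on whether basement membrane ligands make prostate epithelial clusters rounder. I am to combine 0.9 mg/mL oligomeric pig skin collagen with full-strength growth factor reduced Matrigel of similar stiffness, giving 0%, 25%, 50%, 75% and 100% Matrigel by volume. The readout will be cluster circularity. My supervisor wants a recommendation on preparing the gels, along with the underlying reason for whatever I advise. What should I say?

I will advise measuring the storage modulus of all five gels, because the 50% and 75% blends are softer than pure collagen. Rounder clusters could therefore reflect stiffness. At 25%, softening is not apparent, but the evidence is too slight to skip that gel.

I can state the softening firmly, but its cause is undecided. Fibrils look fewer and shorter in the softer blends. Matrigel might disturb their connections, or dilution of both ingredients might explain everything, since collagen falls to 0.45 and about 0.23 mg/mL. If my supervisor wants to know what Matrigel adds beyond diluting collagen, I will compare against collagen equally diluted in buffer.

Either way, I will choose a margin first and use one Matrigel lot. Triplicate samples will set on the rheometer for 30 minutes at 37 °C before readings at 1 Hz and 1% strain. For soft blends, stronger collagen stock that keeps the final concentration constant is worth trying, without any promise of a match. I will remeasure those and report any remaining mismatch as a confound.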